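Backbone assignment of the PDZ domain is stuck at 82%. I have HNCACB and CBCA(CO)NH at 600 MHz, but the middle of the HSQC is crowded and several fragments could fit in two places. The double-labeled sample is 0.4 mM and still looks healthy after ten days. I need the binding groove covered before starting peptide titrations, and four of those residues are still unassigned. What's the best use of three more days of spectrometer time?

I'd spend most of it on an HNCO and HN(CA)CO pair. Your fragments are ambiguous because their CA and CB shifts match more than one neighbor, and carbonyl shifts give an independent link. HNCO will also reveal how many residues hide under each crowded peak.

1. Take a quick HSQC to confirm that nothing has moved, keeping the original temperature and buffer.
2. Run the HNCO for about 4 hours.
3. Give the HN(CA)CO about 36 hours, since it is much less sensitive. Use 30 to 50% nonuniform sampling and extend the nitrogen dimension as far as the constant-time period allows.
4. Use about 24 hours for a 15N NOESY-HSQC with 100 ms mixing. Sequential and cross-strand NOEs, checked against a PDZ structure, should place the remaining fragments along the groove's strand and helix.

Check the first HN(CA)CO plane before committing, as 0.4 mM can be marginal without a cryoprobe. If it's weak, substitute a high-resolution HNCA, which recovers sequential peaks missing from the HNCACB. If the links are sound but residue types are ambiguous, C(CO)NH is the better substitute because it shows the preceding side chain.

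Before starting, count your unassigned spin systems against the unassigned nonproline residues. If you're short and the HNCO doesn't uncover them, those groove amides may be exchange broadened, which is plausible in the carboxylate-binding loop. More 3D time won't help much then, so use the spare hours for HSQCs 10 °C above and below your usual temperature.

If the four still resist, start titrating anyway. Peptide binding often sharpens groove signals and pulls them out of the crowd, so you can assign the bound state with an HNCA and, in fast exchange, track the peaks back. Save the double-labeled sample for that.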